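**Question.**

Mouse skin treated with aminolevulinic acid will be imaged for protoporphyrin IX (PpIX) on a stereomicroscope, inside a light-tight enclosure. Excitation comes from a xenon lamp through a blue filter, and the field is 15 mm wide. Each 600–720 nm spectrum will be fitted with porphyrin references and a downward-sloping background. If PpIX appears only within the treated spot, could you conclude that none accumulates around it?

**Model answer.** Room light swamping a faint halo is the obvious worry, but the enclosure excludes it.

More important is that one property of the model is dictated instead of measured. A fit cannot reject such an instruction, so it distorts its remaining parameters to comply. When plastic particles take up a pollutant in an initial burst, for instance, a single exponential pinned to the origin accommodates the burst by exaggerating the rate.

The dictated property here is the background's slope. In surgical microscopes, filtered lamps leak light that reflects from tissue and can make the background climb towards the red. This stereomicroscope may do likewise. If so, the fitted background would be too high beneath the main PpIX peak, probably erasing a weak halo and suggesting perfect confinement. The conclusion is therefore premature.

Examine untreated skin under the same illumination, where any rising spectra would show the restriction to be wrong. Fit a straight background that can slope up or down, and add small known PpIX signals to those blank spectra to see how much each model recovers. Then claim PpIX around the spot wherever a pixel's 99.99% confidence interval excludes zero, and state upper bounds for the rest.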